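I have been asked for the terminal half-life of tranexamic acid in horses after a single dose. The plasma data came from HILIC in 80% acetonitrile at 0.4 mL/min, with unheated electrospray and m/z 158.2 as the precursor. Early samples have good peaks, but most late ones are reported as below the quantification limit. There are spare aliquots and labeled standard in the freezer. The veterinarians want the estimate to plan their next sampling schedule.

If I fit only the surviving points, I may mistake distribution for elimination and report too short a half-life. I need the late concentrations, and the assay may have been ignoring most of their signal. On this kind of source, fast flow and generous nebulizing gas can put nearly all of it into [M+ACN+H]⁺. Adding gas could raise total signal and still extinguish 158.2.

I will scan a standard through the column and record 158.2 and 199.3 while varying both flows. If the adduct dominates despite hard drying, I will rerun the aliquots using 199.3 → 95.1, with 199.3 → 123.2 for confirmation. I will lock the source settings and use area ratios to the labeled standard's adduct.

A limit around sixfold lower would let me follow the curve for two to three more half-lives. That gain is only a rough expectation from thin evidence, so I need low plasma spikes showing accuracy within ±20% and a CV of at most 20%. Both precursors should also agree on the early samples. Then I can fit the tail.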